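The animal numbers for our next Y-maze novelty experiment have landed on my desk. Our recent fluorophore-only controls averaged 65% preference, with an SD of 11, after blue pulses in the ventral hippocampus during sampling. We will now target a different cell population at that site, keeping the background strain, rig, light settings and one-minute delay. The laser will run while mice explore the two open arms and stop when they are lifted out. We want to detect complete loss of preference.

I'll use the existing 65% baseline and request about ten mice per group, plus our usual allowance for missed injections. Complete loss would mean a difference of 15 points from control to chance. For 80% power at a two-sided 5% level, 16 × SD²/D² gives 16 × 121/225, or about nine, and I'll add one because the shortcut runs slightly low for small groups.

I would distrust an inherited baseline if we were moving the pulses into the delay and test. Under that timing, even mice without opsin can sink to 50%, possibly because flashing draws them away from exploring, and then no deficit can show.

Here the laser stops at the end of sampling. The mice wait and are scored without it, just as the earlier controls were. Changing the targeted cells doesn't change the light those controls see, so our data already describe the relevant condition and an extra timing pilot isn't needed.

I'll run concurrent controls, confirm as usual that they exceed chance, and then compare the groups.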